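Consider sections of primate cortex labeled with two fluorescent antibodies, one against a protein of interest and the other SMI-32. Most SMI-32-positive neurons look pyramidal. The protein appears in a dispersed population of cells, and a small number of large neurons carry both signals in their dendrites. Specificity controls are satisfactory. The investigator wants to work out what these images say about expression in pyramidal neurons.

Start with the two ways a cell can become double-labeled. Let m be the fraction of SMI-32-positive neurons that are large multipolar cells, probably interneurons, and treat the rest as pyramidal. Let a and b be the probabilities that the pyramidal and multipolar cells, respectively, show the protein. Then:

Pyramidal share of double-labeled cells = (1 − m)a / [(1 − m)a + mb].

The usual reading assumes that a small m makes this share nearly one. But if a is zero, the share is zero however rare the multipolar cells are, and a is the very thing under investigation. Even "putatively pyramidal" therefore assumes the answer. Size barely separates the terms, because SMI-32 favors large cells, and antibody controls pass both. The method must supply other evidence.

1. Judge whether a could be zero. Mostly multipolar protein-positive cells beside negative pyramidal neurons suggest that it could.
2. Assign cells by shape. Follow shared dendrites through confocal stacks, requiring a pyramidal soma and a dominant apical dendrite aimed at the pia. Several comparable radiating dendrites indicate a multipolar cell. Unconnected processes get no assignment.
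3. Test a independently. If it exceeds zero, overlap should recur when the same area is stained for the protein and neurogranin or CaMKIIα.
4. Hold detection constant, because weaker staining can mimic a = 0. Retain the protein's antibody and protocol, or confirm that a replacement still reveals the large cells.
5. Probe the other term with GAD67 and parvalbumin, ideally alongside SMI-32. Missing somatic GAD67 does not exclude an interneuron.

The cells remain of undetermined type until checked. Agreement between steps 2 and 3 yields either "pyramidal" or "multipolar, probably interneurons," while disagreement yields "unresolved." Only direct labeling yields "GABAergic."

The formula cannot serve as a numerical correction, since m is unmeasured and the supporting macaque evidence is narrow and qualitative. Other proteins may truly be pyramidal, and the shape rules apply only to cortex.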